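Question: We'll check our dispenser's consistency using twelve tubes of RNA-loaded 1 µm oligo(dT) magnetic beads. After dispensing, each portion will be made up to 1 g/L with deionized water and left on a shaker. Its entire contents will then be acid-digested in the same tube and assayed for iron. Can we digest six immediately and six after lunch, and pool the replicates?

Best answer: Unequal waits give particles unequal chances to join up, and any method that takes a group for an individual then finds fewer, larger units. Your beads may well do this. In water they form clumps of roughly 3–6 µm within minutes, even with stirring, although they stay near 1.1 µm in high-salt binding buffer with SDS.

To bias a result, though, clumping must affect what gets sampled or detected. You add water after dispensing and dissolve everything in the tube, so the iron total is identical however the beads were arranged. Keep the water, digest in two sittings, and pool all twelve as planned.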